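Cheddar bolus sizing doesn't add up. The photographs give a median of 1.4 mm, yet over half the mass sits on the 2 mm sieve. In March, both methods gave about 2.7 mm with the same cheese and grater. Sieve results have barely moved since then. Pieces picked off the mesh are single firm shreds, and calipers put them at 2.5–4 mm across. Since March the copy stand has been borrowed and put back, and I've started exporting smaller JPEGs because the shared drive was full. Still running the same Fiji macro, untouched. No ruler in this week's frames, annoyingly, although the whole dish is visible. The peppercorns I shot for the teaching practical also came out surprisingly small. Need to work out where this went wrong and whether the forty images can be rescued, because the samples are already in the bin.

My best bet is that the macro's fixed scale no longer matches the images, and all forty should be recoverable using the dish as a ruler. The sieve and calipers agree, and the peppercorns shrank too, so the fault is in the imaging. Lengths look about 1.9 times too small.

- The smaller export is the likeliest cause. Compare pixel dimensions with a March file, where roughly half the March width would explain it all.
- The camera height or zoom may also have changed. If the dish fills a different fraction of the frame, that has contributed too.

The same rescue covers both:

- Copy the images, using full-size originals if they're still on the camera card.
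- Measure an identical dish with calipers, ideally across the base where the cheese lay, and match that edge in Fiji. If its pixel width varies between frames, each needs its own scale.
- Before rerunning, replace the macro's Set Scale values, clear any global calibration and adjust any size cutoffs given in pixels.

Don't simply multiply by 1.9, since that forces agreement with March. If the recalibrated median is still low, check the outlines for split shreds or specks, and confirm that it's weighted by area rather than count. From now on, a ruler goes in every frame.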